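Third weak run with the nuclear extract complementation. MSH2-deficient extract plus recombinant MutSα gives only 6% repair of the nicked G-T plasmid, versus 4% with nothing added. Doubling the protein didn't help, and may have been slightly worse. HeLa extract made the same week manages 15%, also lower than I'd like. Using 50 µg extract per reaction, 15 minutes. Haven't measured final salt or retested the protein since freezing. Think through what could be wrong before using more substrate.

My best bet is the shared reaction conditions, especially salt, because HeLa is weak too. Extract and MutSα both bring salt with them, which could explain why doubling the protein didn't help. I can't count 6% versus 4% as rescue.

Before using any substrate, I'll add up every salt contribution and check extract conductivity. I want about 100 to 110 mM KCl in total, with 5 mM magnesium, fresh 1.5 mM ATP and 0.1 mM each dNTP. If salt is high, I'll reduce the added KCl or dialyze.

Inactive MutSα is next, though it wouldn't explain HeLa. I'll compare G-T and matched oligos in a gel shift, and replace the protein if selective binding is gone. Third, both extracts may be weak or simply underused at 50 µg for 15 minutes. I'll also check a little plasmid for complete nicking.

Then I'll spend just four reactions, at corrected salt with 100 µg extract for 30 minutes at 37 °C: HeLa, deficient extract plus storage buffer, deficient extract plus about 100 to 200 ng MutSα, and deficient extract mixed equally with HeLa.

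If HeLa stays low, I'll try a proven extract and substrate batch. If the mixture falls well below half of HeLa's activity, the deficient extract is probably inhibitory. If only complementation fails despite good binding, I'll test that extract with MLH1-deficient extract, and remake it if they don't complement.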